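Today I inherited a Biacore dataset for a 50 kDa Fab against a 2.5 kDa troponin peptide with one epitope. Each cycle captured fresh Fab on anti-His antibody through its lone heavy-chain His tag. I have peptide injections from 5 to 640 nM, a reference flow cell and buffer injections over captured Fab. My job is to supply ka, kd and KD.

The masses worry me. Shedding 1% of the Fab would erase a fifth of the full peptide signal, and binding itself seems able to cause shedding from this attachment. Buffer injections only account for spontaneous loss. A global fit forced back to zero would probably inflate kd and misread the early plateau.

So I'll double reference, check that peptide isn't sticking to the reference cell, and see whether higher doses increasingly droop or finish below zero. If they do neither, global 1:1 fitting stands.

Otherwise, I'll trim each association at its plateau and fit R = Req × (1 − exp(−kobs × t)). Regressing kobs on molar concentration gives ka as the slope. Starting the clock again at injection end, I'll fit R = A × exp(−kd × t) + offset, letting the offset go negative. Then KD is kd/ka.

Neither the explanation nor the fix is established. I want linear kobs, an intercept near kd, and estimates that survive changing windows and dropping 640 nM. Failing that, I'll request biotin capture. Every cut goes in my report.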